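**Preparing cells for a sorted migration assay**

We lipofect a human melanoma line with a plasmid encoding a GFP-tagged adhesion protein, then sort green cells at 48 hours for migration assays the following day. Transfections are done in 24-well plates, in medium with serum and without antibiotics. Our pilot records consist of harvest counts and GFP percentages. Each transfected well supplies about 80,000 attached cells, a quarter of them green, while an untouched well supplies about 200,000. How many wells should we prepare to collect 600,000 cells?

Improve the yield before scaling up. More than half the expected cells are missing, and much of that loss may be caspase-dependent apoptosis triggered by lipofection. Serum and antibiotic-free medium do not directly block it, so extra wells simply repeat the loss. A pan-caspase inhibitor can substantially increase both survival and the green fraction.

1. **Prepare 50 mM Q-VD-OPh in DMSO.** A concentrated stock limits solvent exposure.
2. **Repeat the pilot in triplicate.** Include inhibitor, matched DMSO and untransfected wells. Try 10, 30 and 100 µM, because the optimum is unknown and the evidence covers few cell lines.
3. **Add inhibitor 20 minutes before the complexes.** Protection should be in place when the stress begins. For 100 µM, use 1 µL of stock in 500 µL of complete medium, giving 0.2% DMSO.
4. **Leave it in for the full 48 hours.** Add complexes to that same medium and supplement any replacement medium, since apoptosis can begin well after delivery.
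5. **Harvest floating and attached cells together.** Discarding the medium hides the dead. Measure cell number, dye exclusion and GFP, and confirm protection by reduced PARP cleavage.
6. **Size the preparation using the lowest fully effective dose.** Yield per well equals total cells × viable fraction × green fraction among viable cells. Wells needed equals 600,000 ÷ (yield per well × your sorter's fractional recovery), rounded up.
7. **Wash twice at 48 hours, sort, and plate in ordinary medium.** The benefit can persist through 96 hours after transfection, although long-term growth is not established.
8. **Treat the GFP-only migration control identically.** Rescued cells may remain stressed, which could affect movement. If the adhesion protein's effect depends on caspases, omit the inhibitor and calculate the well number from the untreated yield.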